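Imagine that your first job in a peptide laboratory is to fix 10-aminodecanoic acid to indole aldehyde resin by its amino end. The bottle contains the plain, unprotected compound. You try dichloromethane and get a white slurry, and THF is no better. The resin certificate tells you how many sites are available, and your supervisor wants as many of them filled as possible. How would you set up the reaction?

Use 3:2 acetic acid/methanol, dissolving twenty equivalents of amino acid in the acid first. Reductive amination still works there. Now, acid may tempt you to dehydrate with trimethyl orthoformate, but choose 3 Å molecular sieves, a full 5 g per 150 mg of resin, and expect roughly threefold higher loading. Shake for 18 hours at 37 °C, remove the sieves, then reduce with sodium cyanoborohydride, venting in a hood for hydrogen and HCN. That advantage is unexplained and lightly documented, so Fmoc-protect your product and measure its loading yourself.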